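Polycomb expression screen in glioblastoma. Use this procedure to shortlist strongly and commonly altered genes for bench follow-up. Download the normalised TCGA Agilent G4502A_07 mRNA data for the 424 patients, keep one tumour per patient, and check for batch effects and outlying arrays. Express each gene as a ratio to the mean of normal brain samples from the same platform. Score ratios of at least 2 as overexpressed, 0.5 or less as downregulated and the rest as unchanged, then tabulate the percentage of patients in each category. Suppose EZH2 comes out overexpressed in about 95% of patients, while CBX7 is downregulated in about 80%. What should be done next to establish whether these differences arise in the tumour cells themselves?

Your array responds to RNA averaged over every cell in the tissue. Normal brain is rich in neurons and mature glia and barely divides, whereas glioblastoma contains dividing malignant cells, macrophages and vessels. Even with no tumour-specific regulation, EZH2 could rise because it tracks proliferation, and CBX7 could fall because mature neural cells have been displaced. Those effects could reach twofold, so your follow-up needs to resolve cell types.

The arbitrary cutoff matters much less. It could omit moderately altered genes, but you want strong, common changes. With 95% and 80% of patients already beyond twofold, a nearby threshold would shift the percentages without being likely to displace either candidate.

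Take both genes forward. First check single-cell or single-nucleus data, identifying malignant cells by chromosome 7 gain and chromosome 10 loss. Then stain tumour and normal sections for EZH2 and CBX7 alongside SOX2, NeuN, IBA1 and Ki-67, and compare glioblastoma cultures with astrocytes and neural progenitors by qPCR and Western blot. A change within tumour cells will appear as higher EZH2 and lower CBX7 per malignant cell than in normal glia, whereas a composition effect will vanish in that comparison. Dividing progenitors will show whether the EZH2 rise exceeds what proliferation explains.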